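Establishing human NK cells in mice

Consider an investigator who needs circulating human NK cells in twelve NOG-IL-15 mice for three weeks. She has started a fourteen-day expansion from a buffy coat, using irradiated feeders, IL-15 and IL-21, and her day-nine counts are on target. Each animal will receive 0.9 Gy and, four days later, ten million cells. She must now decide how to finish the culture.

The cells should spend their final two to four days without cytokines. Wash them and return them to RPMI with 10% serum, starting with 48 hours at one million per mL, and allow spare cells for losses.

Although stimulation until harvest seems protective, it delivers highly activated cells that can provoke IFN-γ release and donor-dependent, sometimes severe weight loss within two days. Rested cells live on the host's IL-15 and appear to persist and kill antibody-coated targets normally. Because support comes from one laboratory, verify weight, plasma human IFN-γ and persistence for each donor.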